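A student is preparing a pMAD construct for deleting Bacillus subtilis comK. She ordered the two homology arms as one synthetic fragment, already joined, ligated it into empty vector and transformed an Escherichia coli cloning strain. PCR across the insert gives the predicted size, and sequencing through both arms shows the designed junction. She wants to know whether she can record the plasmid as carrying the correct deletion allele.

The appropriate test follows from how the band is made. PCR copies what lies between its primers, so the expected length is the left arm plus the right arm plus any linker and vector sequence included in the product. Matching that length supports the assembly, and sequencing establishes its exact content.

Neither measurement describes DNA outside that interval. This matters when the target gene was present during construction and could have ended up elsewhere. In B. subtilis undergoing pMAD integration and excision, a displaced copy can coexist with a perfect junction. Establishing absence then takes a controlled PCR with both primers inside the deleted sequence.

Now trace the student's materials. The arms were synthesized already joined, the vector was empty, and the cloning host has no B. subtilis comK. The segment to be deleted was never present, so it could not have been displaced.

Her insert size and sequence therefore answer the question. She can record the allele as correct, freeze the clone and prepare plasmid for transformation.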